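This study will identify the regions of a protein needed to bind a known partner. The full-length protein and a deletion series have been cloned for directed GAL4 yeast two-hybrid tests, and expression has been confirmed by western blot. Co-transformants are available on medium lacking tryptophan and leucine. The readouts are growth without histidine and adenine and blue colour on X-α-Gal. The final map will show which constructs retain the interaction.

Score 50–100 individual colonies per plasmid pair, using 100 wherever a negative will define a boundary. Genuine partners may activate the reporters in only 5–20% of colonies. With responding fraction p, a sample of n misses them with probability (1 − p)^n, so six colonies fail about half the time at 10%. Pooling conceals the fraction and will not be used.

Because the generality of this behaviour is unknown, we will measure the full-length fraction first and size the deletion tests accordingly. Every colony will be patched onto reporter and plasmid-selection plates, alongside equal numbers of both empty-vector controls. All plates will be read together after three to five days. The outcome is the number of blue, growing patches divided by viable colonies.

Each pair will be compared with its controls by Fisher's exact test, with more colonies tested if counts are borderline. An interaction requires an excess that recurs in an independent transformation. Zero positives will be reported as "not detected", with a 95% upper bound near 3/n. Infrequent positives will be checked by pull-down, and fractions will not be interpreted as affinities.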